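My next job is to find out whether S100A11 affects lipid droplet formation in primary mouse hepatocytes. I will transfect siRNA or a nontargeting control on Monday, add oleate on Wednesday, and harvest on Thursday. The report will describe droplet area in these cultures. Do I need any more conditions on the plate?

I would worry about S100A10 if this were a month or more of shRNA in Pten-deficient mouse liver. There the protein drops while its mRNA holds, possibly distorting fibrosis and tumor results. That calls for liver blots, and for checking locally what any loss does, as its effect on fat varies between labs.

Monday to Thursday is three days, however, and three days of S100A11 siRNA leaves S100A10 protein intact in cultured hepatocytes. My claims stop at those cultures. I will confirm knockdown as usual and compare droplet area with the nontargeting wells, keeping the plate as designed.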